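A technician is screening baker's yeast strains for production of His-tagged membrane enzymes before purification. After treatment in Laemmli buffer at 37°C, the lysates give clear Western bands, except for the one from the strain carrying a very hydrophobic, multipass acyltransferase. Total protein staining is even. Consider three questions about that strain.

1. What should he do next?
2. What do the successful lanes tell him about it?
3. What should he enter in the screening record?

1. He should blot an aliquot that has never been warmed. He lyses a fresh pellet, digests with DNase I, and adds an equal volume of room-temperature 2× Laemmli buffer. Half stays at room temperature and half at 37°C for about 45 minutes. He compares equal loads against matching untagged controls, including a long exposure.

2. They cannot establish absence. Even 37°C can hide one hydrophobic protein, probably by aggregation, while sparing others.

3. He should write "unconfirmed" pending that blot. The rescue has little evidence behind it, so his own comparison must decide.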